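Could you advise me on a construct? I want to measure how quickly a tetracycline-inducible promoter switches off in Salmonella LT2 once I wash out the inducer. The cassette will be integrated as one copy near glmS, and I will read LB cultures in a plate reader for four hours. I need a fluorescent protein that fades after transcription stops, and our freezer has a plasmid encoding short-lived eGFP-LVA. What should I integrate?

Most people would copy the plasmid's reporter into the chromosome. Yet in at least one Salmonella strain, LVA and AAV tags leave a single copy undetectable by plate reader, even under a strong promoter. You could have no signal to follow.

Start with mNeonGreen carrying the slower ASV tag, which stays visible there and halves in roughly an hour. Because results vary among labs, read induced untagged, ASV and AAV versions at your site beside nonfluorescent LT2. Unless AAV is clearly visible, run the washout with ASV once you have confirmed its signal and decay.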